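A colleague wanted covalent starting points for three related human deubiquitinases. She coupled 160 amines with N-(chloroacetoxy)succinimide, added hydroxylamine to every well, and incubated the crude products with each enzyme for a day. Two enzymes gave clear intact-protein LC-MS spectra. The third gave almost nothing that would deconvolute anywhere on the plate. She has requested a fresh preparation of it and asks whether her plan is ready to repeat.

The plan needs a check first, because fresh protein may fail in the same way. Hydroxylamine destroys leftover ester, but it also travels into the assay, where it can abolish some proteins' MS signal. The two successful enzymes offer no reassurance, since close homologues can differ.

She should incubate each enzyme under full assay conditions with four additions: DMSO, hydroxylamine alone, a quenched amine-free reaction, and an unquenched amine-free reaction. She must compare absolute signal as well as masses and adducts. If DMSO also gives nothing, the preparation or instrument needs attention. If hydroxylamine depresses the signal, she should omit it for that enzyme, provided the unquenched blank leaves most protein unmodified. Each chloroacetylation adds about 76 Da.

To remake the library, she should mix 20 µL of each 10 mM amine in DMSO with 20 µL of DMSO containing two equivalents of ester and three of diisopropylethylamine, including DMSO-only and reagent-only wells. After an hour, she should check conversion by LC-MS. Tolerant enzymes get a separate aliquot, freshly quenched at the tested concentration. Sensitive enzymes get untreated material.

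The nominally 5 mM products are diluted to 50 µM with 0.5–1 µM enzyme in 25 mM HEPES pH 7.5 and 50 mM NaCl, then measured after 24 hours at 4 °C. Unquenched wells can contain up to 50–100 µM ester, whose effect the reagent-only wells reveal. Heavy background calls for less ester or purification.

A hit must show more of the expected single adduct than its purified parent fragment at equal concentration, with no multiple labelling. She should rank within each enzyme and quench condition, retest purified hits, and assess selectivity separately, for example by competitive profiling in lysate.

Neither the mechanism of signal loss nor a safe hydroxylamine level is established, so a new construct or buffer needs its own check.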